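How can a selection for self-cutting DNA end up full of strands that never cut? According to my reading, carried-over salt lets some intact strands fold and run alongside the shorter product on a gel. Excising that band recovers both. Collecting by position keeps everything that arrives there, whatever its reason for arriving.

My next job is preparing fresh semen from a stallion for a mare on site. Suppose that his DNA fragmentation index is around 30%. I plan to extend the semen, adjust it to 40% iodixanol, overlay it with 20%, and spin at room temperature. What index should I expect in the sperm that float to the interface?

I would also be harvesting a position, so I must ask what else can reach it. My interface is the gel slice, and fragmented sperm are the uncut strands. Dead and DNA-fragmented stallion sperm are lighter than 40% iodixanol, so they should rise with the good ones. I expect little improvement on 30%, in a dose I would have labelled selected.

Desalting and heating undo the DNA overlap, but mine needs another density step. The 40% is useful only as a cushion, and the real dividing line is about 30% iodixanol (1.163 g/ml).

I'll mix extended semen 1:1 with 60% stock and put 2 ml between equal volumes of 40% and 20%. After 20 minutes at 1,000 × g, I'll take the 20%/30% interface, expecting much less fragmentation but only about a fifth of his sperm.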